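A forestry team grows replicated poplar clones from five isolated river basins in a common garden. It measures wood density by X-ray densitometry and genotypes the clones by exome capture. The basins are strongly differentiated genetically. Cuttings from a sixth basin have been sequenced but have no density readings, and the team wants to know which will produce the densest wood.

**Which model should the team start with?**

Use GBLUP on design-adjusted clone means, fixing only the intercept, with genomic relationships spanning all six basins. Rank the predicted genetic values.

**Why not add fixed ancestry terms?**

Basin effects remove useful information about alleles, usually weakening the new basin's internal ranking. Principal component slopes go unshrunk and occasionally fail severely.

**Does this always hold?**

No, results vary. Check by withholding entire basins and comparing mean and worst within-basin accuracy across models. Withholding random clones masks losses because their basin remains in training.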